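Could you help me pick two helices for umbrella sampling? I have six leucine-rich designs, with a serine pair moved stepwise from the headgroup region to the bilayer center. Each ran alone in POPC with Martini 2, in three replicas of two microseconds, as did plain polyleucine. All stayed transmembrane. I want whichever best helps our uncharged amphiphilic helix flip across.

Ranking by water penetration is customary, but it favors intermediate depths. Central serines lower the barrier by reducing core tail density, which hydration misses.

For every run, average the number of tail beads in a disk around the helix, 2.0 nm in radius and extending 0.5 nm either side of the midplane. Take the two designs that fall furthest below polyleucine, judged against replica error. Count water too, but use it for near ties. Labs report mixed results, so test this choice by also sampling your wettest design.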